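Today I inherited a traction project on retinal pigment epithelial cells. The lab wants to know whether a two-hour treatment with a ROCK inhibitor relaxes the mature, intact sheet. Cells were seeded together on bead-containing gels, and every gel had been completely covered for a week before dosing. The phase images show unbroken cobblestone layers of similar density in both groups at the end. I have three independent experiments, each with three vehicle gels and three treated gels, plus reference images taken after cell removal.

I should compare vehicle with inhibitor directly, using the gels we already have.

I would want more conditions if the claim had to cover growing sheets too, or if some fields were still closing. Untreated epithelial traction can drop steeply between roughly 80% coverage and closure while treated cells hold steady, so the same drug can appear to lower traction in one state and raise it in the other. That calls for crossing treatment with coverage. Here, though, every sheet closed a week before dosing and stayed closed, and the mature sheet is the only thing the lab is asking about. Subconfluent gels would answer a different question.

My steps are these.

1. I'll register each bead image to its cell-free reference and reconstruct traction, using identical settings for both groups.
2. For each field, I'll record coverage and cells per area, then calculate T = sqrt(mean(tx² + ty²)), where tx and ty are the two traction components.
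3. I'll check that the values lie above measurement noise, which I can estimate by processing repeated images of a bare gel.
4. I'll average fields within each gel, then gels within each group for each experiment. That leaves three independent pairs of values.
5. For each pair, I'll calculate E = ln(T_inhibitor / T_vehicle). The 95% confidence interval is the mean E plus or minus 4.30 × SD / sqrt(3), where SD is the standard deviation of the three E values. Exponentiating the mean and limits gives the traction ratio and its interval.
6. I'll plot the absolute values, joining the two groups from each experiment.

An interval wholly below one would support relaxation, while a wide interval spanning one would leave the matter open. My conclusion will state that it describes mature, fully confluent sheets after two hours of treatment.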